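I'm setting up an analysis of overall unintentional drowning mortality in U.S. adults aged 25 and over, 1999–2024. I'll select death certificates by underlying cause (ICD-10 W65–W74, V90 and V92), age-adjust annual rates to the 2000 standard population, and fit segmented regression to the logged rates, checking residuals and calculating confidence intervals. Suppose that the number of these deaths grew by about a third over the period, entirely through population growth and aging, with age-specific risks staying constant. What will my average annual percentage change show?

Let's put the two growth rates side by side. A third more deaths over 25 years is about 1.2% a year. The population aged 25 and over grew from roughly 180 million to roughly 235 million, or about 1.1% a year, leaving a small remainder for aging. Dividing by population removes the first contribution, and fixed age weights remove the second. If we multiply constant age-specific rates by constant weights, we get the same adjusted rate every year.

Could aging leak through within the age bands? It could, especially in the open-ended oldest group. But with ten-year bands, average age within each shifts little, and those aged 85 and over carry only about 2% of the adult standard weight. We would expect roughly hundredths of a percentage point per year at most.

Could noise mimic a trend? A few thousand deaths annually gives roughly 1.5% to 2% scatter, which across 26 points leaves slope uncertainty of about 0.1 percentage points a year, somewhat more if segments are added.

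So we should get an average annual percentage change near 0%, with a confidence interval that most likely includes zero and no meaningful breakpoints. That correctly describes unchanged risk, and we can report the rising count separately as growing burden.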